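A rescue assay for the chaperone TAPBPR is meant to identify variants that can edit the peptides on MHC-I immune proteins. However, a control mutant unable to bind folded MHC-I still rescues when overexpressed, probably by helping newly made molecules.

Irradiation is meant to empty soil of life before a bacterium is added. Resistant cells can survive, escape an early sterility test and multiply into the final count. By different routes, each supposed blank can pass one test and be active in the real experiment.

Exercise.

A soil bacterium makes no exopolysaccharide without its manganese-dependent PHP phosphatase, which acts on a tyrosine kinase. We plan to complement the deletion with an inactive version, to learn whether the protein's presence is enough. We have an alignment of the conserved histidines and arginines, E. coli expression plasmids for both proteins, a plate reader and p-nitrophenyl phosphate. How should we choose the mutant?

Solution. The mutant is our blank, and a convenient test may overlook activity that counts in cells. Screening on p-nitrophenyl phosphate corresponds to the folded-protein binding test or the early sterility plate. A mutant could pass, rescue by catalysis, and lead us to declare catalysis dispensable.

Choose on the kinase itself, because a metal-binding histidine mutant can be inactive on small substrates, phosphopeptides included, yet dephosphorylate its partner like wild type in an endpoint assay. Make several mutants, including alanine at the motif III catalytic arginine, the preferred candidate on limited evidence. Incubate each with autophosphorylated kinase domain, 5 µg apiece, for two hours at 37°C and pH 8 with 1 mM manganese chloride. Immunoblot, and divide the phosphotyrosine-to-kinase ratio by that without enzyme. Take forward a folded, normally expressed mutant that scores near one while wild type scores low.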